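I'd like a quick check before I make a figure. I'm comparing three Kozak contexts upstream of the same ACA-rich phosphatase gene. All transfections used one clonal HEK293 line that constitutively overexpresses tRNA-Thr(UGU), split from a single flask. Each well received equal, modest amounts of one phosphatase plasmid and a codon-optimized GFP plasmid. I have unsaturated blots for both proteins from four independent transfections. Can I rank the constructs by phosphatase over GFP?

Yes, you can. GFP becomes a misleading denominator when the samples being compared differ in tRNA supply, because extra tRNA-Thr(UGU) can raise even optimized GFP in HEK293 cells. Your wells all contain the same clone, so any such boost is shared and drops out of the comparison.

Subtract background, divide phosphatase by GFP in each lane, and express that ratio relative to your reference Kozak construct from the same transfection. Then rank the constructs by their averages across the four repeats, showing the spread. GFP is doing its usual job of correcting for delivery.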